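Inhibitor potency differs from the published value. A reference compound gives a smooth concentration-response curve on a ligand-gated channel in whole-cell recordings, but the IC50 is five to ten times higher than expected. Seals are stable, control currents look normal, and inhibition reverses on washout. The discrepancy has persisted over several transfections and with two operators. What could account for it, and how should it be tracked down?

The likeliest explanation is that your assay conditions differ from the published ones, particularly agonist concentration. An error in the compound's concentration comes next. Both would survive a change of operator.

1. Check the agonist concentration against your own EC50. Competitive antagonists look weaker at high agonist, whereas open-channel blockers can look weaker at low activation. Match the published effective concentration.
2. Make fresh stock, ideally from another lot, checking salt form, dilutions and solubility. For hydrophobic compounds, use glass reservoirs and short PTFE tubing to limit adsorption.
3. Allow equilibration. Coapplication can underestimate inhibition of a fast peak, so preapply for 30 to 60 seconds and include the inhibitor with the agonist.
4. Match voltage, pH and divalent ions, especially for a charged blocker.
5. Confirm species, splice variant and subunit composition. Sequence the plasmids, and adjust transfection ratios if a diagnostic drug suggests poor subunit incorporation.

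Compare methods first, then use one inhibitor concentration near your measured IC50. Within the same cells, compare old with fresh stock, your usual agonist concentration with the published one, and coapplication with preincubation. With a Hill slope near one, the right correction should increase inhibition from 50% to roughly 85 to 90%.

If nothing changes, test a second reference inhibitor. Normal potency points to the first compound or its published value, while another shift implicates the receptor or delivery system.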